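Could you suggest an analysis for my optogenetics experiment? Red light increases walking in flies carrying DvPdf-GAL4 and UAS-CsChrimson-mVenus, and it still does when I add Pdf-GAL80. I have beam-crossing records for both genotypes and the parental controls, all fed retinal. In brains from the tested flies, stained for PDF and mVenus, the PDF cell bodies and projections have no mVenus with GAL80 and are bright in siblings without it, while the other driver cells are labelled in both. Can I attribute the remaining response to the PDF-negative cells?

Yes, provided the response exceeds that of your parental controls. Subtracting cells on paper goes wrong when GAL80 is assumed to work wherever its promoter is active, because strongly driven cells can keep enough free GAL4 to express the transgene. Your stains settle that question. The channel itself is absent from independently identified PDF cells and their projections in the genotype you tested. The usual reading holds, and you need no extra GAL80 copy or new cross.

1. For each fly, subtract baseline crossings from crossings during an equally long light period.
2. Average repeated pulses within each fly, so that the fly is the unit of replication.
3. Compare the GAL80 flies with both parental controls at the same time of day, allowing for batch. This accounts for responses to the light itself.
4. Compare them with siblings lacking GAL80, and report the difference with a confidence interval.

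If the control comparison holds, conclude that activating the driver's PDF-negative cells is sufficient to increase walking. Show the stains beside the behavioural data.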